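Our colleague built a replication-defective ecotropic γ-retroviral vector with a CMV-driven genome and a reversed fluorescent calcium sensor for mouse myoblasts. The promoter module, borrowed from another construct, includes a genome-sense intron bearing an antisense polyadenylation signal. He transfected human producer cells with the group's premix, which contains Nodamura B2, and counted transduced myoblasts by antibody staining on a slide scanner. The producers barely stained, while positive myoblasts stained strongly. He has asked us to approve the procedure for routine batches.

The main revision is to take B2 out. The premix suits reversed cassettes whose transcripts pair with the vector genome. His module terminates the antisense transcript early and prevents that double-stranded RNA. Under those conditions, B2 has nothing to repair and can cost him titer. We recommend the following procedure.

1. Confirm that the intron lies 10–30 nucleotides after the reversed promoter's transcription start, with the signal trimmed so that it cannot terminate the genome.

2. Inspect the backbone for splice sites flanking the packaging signal. These could cause missplicing, so prefer a backbone without them, especially if yields remain low.

3. Transfect only the transfer, packaging and envelope plasmids. Keep the premix for reversed cassettes that lack the module.

4. Stain the producers, expecting almost no sensor. Faint staining is what successful termination looks like and does not establish a failed transfection.

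5. Titer on slides with fewer than 20% positive cells. Multiply the positive fraction by the number seeded and divide by the supernatant volume in mL to obtain transducing units per mL. Positive cells should stain as intensely as those given an insert-free vector, indicating efficient splicing.

6. Evaluate any additive on its own in at least three paired preparations, equalizing DNA with empty plasmid. Support for the B2 penalty is thin and its mechanism is unsettled, so this is how he can learn its size. Tumor necrosis factor at 10 ng/mL may help a CMV-driven genome and deserves a separate test.

A later move to VSV-G would need fresh checks. Spliced progeny could then enter the producers and regenerate double-stranded RNA. V-ATPase knockdown, or 20 nM bafilomycin A1 for three hours before the next-day medium change, can partly help lentiviral production. Neither that benefit nor the B2 penalty is established for VSV-G γ-retroviral vectors, so he would have to test both.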